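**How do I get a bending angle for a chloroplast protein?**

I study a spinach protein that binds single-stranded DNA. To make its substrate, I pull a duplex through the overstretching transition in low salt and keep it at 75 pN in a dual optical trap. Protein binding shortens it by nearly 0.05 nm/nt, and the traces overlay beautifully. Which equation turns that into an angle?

**Accepted answer:** You cannot get an angle yet, because your tether probably still has both strands. Should the protein bridge the loose strand to the loaded one, each would bear 37.5 pN and recoil.

Evaluate x(75) − x(37.5), where x is bare single-strand extension from the extensible freely jointed chain. You get about 0.05 nm/nt, enough to explain your whole signal without bending.

That agreement is only circumstantial, so test it. Nick one strand twice, overstretch to release the intervening piece and repeat under identical conditions. Base any bending claim on that true single strand.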